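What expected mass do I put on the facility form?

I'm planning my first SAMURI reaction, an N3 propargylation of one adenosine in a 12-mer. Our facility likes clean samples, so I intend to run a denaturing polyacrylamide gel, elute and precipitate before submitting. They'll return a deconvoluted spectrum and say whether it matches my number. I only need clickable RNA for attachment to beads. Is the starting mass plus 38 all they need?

Give them starting mass plus 28 for the purified tube. Plus 38 is right for crude material measured straight after a one-hour reaction, so arrange to run a desalted aliquot then, along with your unmodified 12-mer. Following the gel, expect a product 10 Da lighter that still clicks. With only your number, the facility could report a mismatch on perfectly usable RNA. If they offer a digest, ask for m/z 296.13.

Why the drop? The best explanation is that water opens the alkylated ring, taking you to +56, and loss of a formyl group brings you to +28. That's an inference from the masses and chemical behaviour, and it falls short of a proven structure. Nor is it settled whether the gel procedure encourages this or the hours alone suffice, so list all three masses for any sample that has sat around.

For bead attachment, the mechanism doesn't change your decision. Click an aliquot with biotin azide and load unclicked product in the next lane. If you see a shift, go ahead with the beads.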